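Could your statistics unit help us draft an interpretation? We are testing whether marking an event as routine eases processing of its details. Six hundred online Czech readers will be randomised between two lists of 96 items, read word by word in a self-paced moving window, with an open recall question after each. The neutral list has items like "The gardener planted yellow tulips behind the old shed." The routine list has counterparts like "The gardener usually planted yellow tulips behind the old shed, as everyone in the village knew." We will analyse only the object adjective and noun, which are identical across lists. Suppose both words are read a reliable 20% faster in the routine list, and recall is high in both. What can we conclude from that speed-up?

Start by counting what each reader does. Your neutral example has nine words and the routine one has sixteen. If the Czech items are similar, one group presses the key about 860 times and the other about 1,540 times. The target words are identical, but the sessions around them differ considerably.

Some worries can go quickly. Randomising six hundred people makes a large chance difference in reading ability or equipment unlikely. Word length and frequency are matched at the target. High recall argues against mindless tapping, although scores near ceiling cannot show equally thorough processing.

The adverb moves the target one position later, and readers tend to accelerate within a sentence. That could contribute, though I would not expect one position to yield 20%. The closing clause seems harmless at first, since it follows the target. However, a moving window normally shows how much text remains, and every closing clause comes before the next trial.

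Now consider the choice of 96 items. With only four, neither group would get much practice. With thousands, both might reach their fastest comfortable pace. In between, people are plausibly still accelerating, and your routine group gets nearly 80% more practice per item, along with more reason to hurry. Because each person sees only one list, this could speed up every word they read. Meanwhile, marking every event as routine may drain the marker of meaning.

These explanations predict different things. Easier processing of routine details should begin after the reader meets "usually". A general change of pace should also appear on "gardener", before the marker, and probably grow over the early trials.

I would therefore write that the targets were read faster in the routine list, but that the design cannot attribute this to routine marking, because sentence length and practice also differ. Add one analysis comparing the targets with the sentence's opening noun across trial order. A similar advantage there would favour general pacing. I am confident that the confound matters, though unsure how much of the 20% it would explain.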